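Vancomycin injected into a rat's abdomen is meant to leave the gut bacteria alone, providing a control for oral dosing. With repeated injections, however, bacteria-related blood metabolites fall anyway, possibly because some drug arrives through bile. Subtracting a control that partly reproduces a treatment makes the treatment look weak.

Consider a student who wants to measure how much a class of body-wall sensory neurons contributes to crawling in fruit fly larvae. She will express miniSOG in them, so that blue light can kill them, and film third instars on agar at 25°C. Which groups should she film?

Withholding light, like changing the injection route, removes only the intended way of acting. Anything else the construct does remains in both groups and cancels. If unlit larvae are already sluggish, she will underestimate the neurons' contribution.

There is a precedent in C. elegans, where miniSOG in touch neurons can impair crawling in darkness. The cause is unknown and laboratories differ, so larvae need their own check. Worms are tested as undisturbed hermaphrodites on food, and she must likewise find conditions where a known sensory mutant is measurably slow.

She should then film expressing larvae and background-matched, transgene-free larvae, each with and without illumination. If the unlit groups match and light alone does nothing, the sibling comparison stands. If unlit expressers lag, a null is inconclusive, and she should try a weaker or independent line.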